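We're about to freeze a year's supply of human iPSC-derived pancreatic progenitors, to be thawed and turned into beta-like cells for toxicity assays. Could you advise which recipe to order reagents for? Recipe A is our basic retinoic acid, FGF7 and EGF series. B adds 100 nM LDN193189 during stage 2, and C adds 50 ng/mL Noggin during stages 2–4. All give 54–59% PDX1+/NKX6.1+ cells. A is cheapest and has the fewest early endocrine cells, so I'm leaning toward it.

Hold the order until you have compared endocrine output, because those similar percentages could conceal very different banks. Recipe A leaves BMP signaling unblocked, which can let an intestinal program run within the double-positive cells. Having few early endocrine cells is no evidence of quality.

First, run the recipes side by side and stain for CDX2, PDX1 and NKX6.1 in one tube at the end of stage 4. Use definitive endoderm as your negative. Calculate CDX2+/PDX1+/NKX6.1+ events ÷ all PDX1+/NKX6.1+ events, and favor plentiful progenitors with a small ratio. There is no validated threshold.

Next, put all three through the same induction, including your intended freeze and thaw. Check NEUROD1 and NKX2.2 about three days in, then count C-peptide+/NKX6.1+ cells at the end. Do this even if B and C look identical. Both treatments can suppress CDX2, but expect the brief LDN193189 exposure to give fewer beta-like cells than continuous Noggin.

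Finally, buy according to cost per beta-like cell. C is the likeliest winner, though the evidence covers few lines, so let your own pilot decide.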